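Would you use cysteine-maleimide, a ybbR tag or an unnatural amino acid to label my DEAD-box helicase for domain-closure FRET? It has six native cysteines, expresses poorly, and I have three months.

I would use ybbR tags. With poor expression and three months, removing six cysteines risks an inactive protein, and amber suppression at two sites would cut your yield further. The tag is only 11 residues, and Sfp labels it without touching native cysteines.

Domain closure needs a dye on each RecA domain, so placement is the main risk. Use a terminus only if it lies close to the folded core, and otherwise an exposed loop away from the conserved motifs. Compare open and closed models, aim for distances that straddle about 5.5 nm, and clone three or four double-tagged constructs in parallel, with a cleavable MBP or SUMO fusion to help yield.

Start with 5 µM protein, 1 µM Sfp, 10 mM magnesium chloride and 15 µM each of donor and acceptor CoA conjugates for an hour at room temperature, then gel filter. At most half the molecules will carry both colours, which alternating excitation can select. Check RNA-stimulated ATPase and unwinding, then test closure with RNA and ADP-beryllium fluoride.

Maleimide becomes the better choice if your cysteines are buried, so spend an afternoon testing the wild type with dye. If it barely labels, keep all six and add two exposed ones. I would reserve an unnatural amino acid for a single site that cannot tolerate a tag.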